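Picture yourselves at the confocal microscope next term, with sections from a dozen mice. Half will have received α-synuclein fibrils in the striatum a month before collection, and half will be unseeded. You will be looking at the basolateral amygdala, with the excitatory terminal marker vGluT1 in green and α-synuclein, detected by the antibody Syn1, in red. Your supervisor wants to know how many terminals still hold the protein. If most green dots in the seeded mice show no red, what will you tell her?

Tell her you need another stain. In mouse basolateral amygdala a month after striatal seeding, Syn1 labels about one vGluT1 terminal in four. Syn9027, which binds the protein's tail, labels about three in four. Yet average brightness drops by about a third with both.

Perhaps aggregation hides Syn1's binding site. Perhaps a moderate loss of protein slips many terminals under one antibody's cutoff and leaves them above the other's. Those are both still hypotheses.

So stain neighbouring sections in one run, one antibody on each, with negative controls. Pick your terminals in the green channel alone, and measure red intensity minus background. Score positives with each antibody's cutoff held steady across groups, and average within each mouse. Then divide each terminal's intensity by that antibody's unseeded mean, and try several identical cutoffs above background on both sets. If the gap vanishes, scoring produced it. If it stays, the antibodies differ in more than their cutoffs.

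Bring your supervisor the intensity and the positive fraction for each antibody, and don't tell her those terminals are empty.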